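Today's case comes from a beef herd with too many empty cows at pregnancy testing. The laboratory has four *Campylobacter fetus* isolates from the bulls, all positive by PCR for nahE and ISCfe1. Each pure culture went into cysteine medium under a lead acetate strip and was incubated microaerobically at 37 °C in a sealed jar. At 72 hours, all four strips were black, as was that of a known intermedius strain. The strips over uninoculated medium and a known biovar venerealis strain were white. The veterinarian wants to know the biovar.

Before we sign this off, recall when a three-day reading misleads us. Biovar intermedius makes H₂S from cysteine, while biovar venerealis, which lacks part of its L-cysteine transporter, does not. However, about a fifth of intermedius isolates are too slow to mark the paper by 72 hours. A strip that is white at that point stays pending until day five, and if it remains white we turn to the transporter PCR.

Now look at our strips. All four are already black. There is no negative result in which a slow producer could be hiding, so the ordinary reading applies. Let us go through it.

First, confirm the subspecies, because subspecies *fetus* usually blackens a strip too. We need both nahE and ISCfe1, since ISCfe1 alone can turn up in *C. hyointestinalis*. Our isolates have both, which makes them subspecies *venerealis*. We have no need for glycine tolerance, which is less dependable.

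Second, check the conditions. The cultures were in cysteine medium, under a microaerobic atmosphere, at 37 °C. All of that is correct.

Third, ask whether the sulfide could have come from something else. The cultures were pure, the jar was sealed, and the uninoculated control stayed white. Both known strains also behaved as they should, so we can credit the blackening to the isolates.

Fourth, interpret the result. Blackening at 72 hours indicates intermedius. Two more days in the incubator could not change that call, and there is nothing for a transporter PCR to resolve.

Finally, write the report, giving the method and the time: "*Campylobacter fetus* subsp. *venerealis* biovar intermedius was identified by subspecies PCR and by H₂S production in cysteine medium, with a lead acetate strip read at 72 hours." Send it today, because this herd has bovine genital campylobacteriosis and its veterinarian needs to act.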